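When does a negative result mean that an ability is absent? Immunologists screen T cells for tumour recognition by watching them multiply. Yet some kill tumour cells without measurably dividing, possibly because division needs further stimulation that the tumour scarcely provides.

Likewise, a mycobacterial gene may be called essential because deletions are recovered only when a spare copy is present. Cells lacking both copies sometimes grow almost normally, so the spare may simply help mutants through selection. Each assay sets a hurdle beyond the ability being judged.

**Worked case**

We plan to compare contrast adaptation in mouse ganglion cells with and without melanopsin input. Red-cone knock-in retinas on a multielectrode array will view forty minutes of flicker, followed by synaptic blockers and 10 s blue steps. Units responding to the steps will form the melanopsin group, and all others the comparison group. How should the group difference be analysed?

The analysis inherits any error in the labels. Here the ability is sensing light through melanopsin, and the further hurdle, like dividing or surviving selection, is spiking without synaptic drive. Weak currents probably cannot clear it. The melanopsin group may then hold only about a third of its putative members, probably mostly M1 cells, and one subtype's adaptation would be attributed to the whole class.

Record a second classifier before adding blockers. Present interleaved melanopsin-high and melanopsin-low steps, cone-matched and both bright enough to saturate rods. Pass units that fire more during the last 5 s of the 10 s high step (p < 0.0025), with no equivalent increase in the first 0.5 s.

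Since laboratories report mixed results, tabulate the overlap between tests and run melanopsin knockouts, as roughly a third of positives could be false. The two tests can pick almost entirely different cells, so compare units passing either with units passing neither, labelling the latter "no detected melanopsin input".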